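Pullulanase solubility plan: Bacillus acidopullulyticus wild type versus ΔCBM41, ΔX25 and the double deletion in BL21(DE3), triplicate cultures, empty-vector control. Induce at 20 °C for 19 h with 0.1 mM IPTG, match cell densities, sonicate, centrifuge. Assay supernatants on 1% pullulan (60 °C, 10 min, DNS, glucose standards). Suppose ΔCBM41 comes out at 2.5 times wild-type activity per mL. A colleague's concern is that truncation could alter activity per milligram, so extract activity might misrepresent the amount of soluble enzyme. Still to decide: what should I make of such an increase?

Let's write activity per mL as soluble enzyme per mL multiplied by activity per milligram. We've matched cell densities and spun out the insoluble material, and the empty vector covers host activity and background reducing sugar. Our colleague is asking whether the second term could account for the rise.

For that to be the whole explanation, deleting CBM41 would have to make the enzyme 2.5 times as active per milligram. We're removing roughly a hundred residues from a protein of over nine hundred, so the lower mass buys us only about 10–12%. The rest would have to come from faster catalysis. But CBM41 is a peripheral glucan-binding module, and the catalytic domain remains intact. With plentiful soluble substrate such as 1% pullulan, we'd expect its loss to have a modest effect, and weaker binding would tend to lower activity. In that case our assay would understate the gain in soluble enzyme. Even if we allow a generous 30% rise in specific activity, we still need about 1.9 times as much enzyme.

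Now we look at the first term. A large, multidomain protein expressed in E. coli can lose much of its yield to aggregation, even at 20 °C. Removing a mobile terminal domain can readily change that yield severalfold. Changing the start of the gene can also improve translation, so more soluble enzyme need not mean that the soluble fraction rose by the same factor.

So, with DNS readings in the linear range, we should read the increase as more soluble, active enzyme from ΔCBM41, probably around two- to threefold. A change in specific activity may shift that figure but is unlikely to explain it away. We can report 2.5 times the soluble activity at matched cell density, and run equal cell equivalents of supernatant and pellet on SDS-PAGE if we want to divide the gain between better solubility and higher total expression.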